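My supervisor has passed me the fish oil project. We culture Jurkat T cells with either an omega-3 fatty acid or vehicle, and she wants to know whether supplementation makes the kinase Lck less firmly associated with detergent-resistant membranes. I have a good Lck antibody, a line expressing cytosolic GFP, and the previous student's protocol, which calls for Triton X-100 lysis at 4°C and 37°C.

I expect a partial effect, if any. Would this protocol see one? Even loosened Lck might stay insoluble at 4°C, and 37°C should strip it out regardless. I need a condition in between, where normal association only just survives.

So my first job is a pilot on vehicle cells, perhaps at 12, 16, 20, 24 and 28°C. Support for 20°C is slim, and I can't assume it suits T cells. I'll take the point where Lck starts dissolving and commit to it before looking at supplemented cells.

For the real runs, I'll extract both groups, plus matching GFP cells, at 4°C, my chosen temperature and 37°C. With two fractions each, that makes twelve Lck lanes and twelve control lanes.

I'll wash mid-log cells and suspend them at 10⁷/mL in 150 µL of PBS with 1% Triton X-100, brought to temperature beforehand. They get 10 minutes. The middle tubes go in a controlled block, because a little drift there could mimic a treatment effect.

Next I'll spin at 1,000 × g for 5 minutes, keep the supernatant, and take up the pellet in 150 µL of extraction buffer. Clearing the supernatant at 17,000 × g for 10 minutes, still at its extraction temperature, gives my soluble fraction. Each fraction gets 50 µL of 4× sample buffer and 5 minutes at 95°C, and I'll blot 35 µL.

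After at least three independent runs, I'll subtract background and test the middle-temperature pellet/soluble ratios with Welch's t-test.

Vehicle Lck should pellet cold and dissolve warm. If it never dissolves, aggregation or cytoskeletal binding may make the assay unsuitable. GFP in a pellet would point to poor lysis or carryover.

If only the middle ratio falls, I'll call the association weakened. I won't know whether lipids, anchoring partners or acylation changed, and I'll need imaging to confirm membrane localization. Even then, this remains a proxy for rafts.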